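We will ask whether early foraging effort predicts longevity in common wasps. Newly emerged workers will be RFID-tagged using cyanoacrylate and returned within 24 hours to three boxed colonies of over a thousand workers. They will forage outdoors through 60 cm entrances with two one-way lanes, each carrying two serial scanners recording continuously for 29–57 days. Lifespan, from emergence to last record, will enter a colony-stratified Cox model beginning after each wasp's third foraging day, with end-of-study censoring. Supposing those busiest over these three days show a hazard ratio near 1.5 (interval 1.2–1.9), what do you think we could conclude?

The quantity of interest begins as a wasp's life, becomes a series of tag reads, and ends as the date of the last one. Anything after that date is left behind. A missed passage matters little, because both serial scanners must fail and any later read restores the record. Living on indoors would remove more time. To create this result, though, the busiest wasps would have to retire unseen for longer than the others, by enough to explain roughly a third less remaining life under a constant hazard. Established foragers generally keep making trips until near death, and even an occasional exit resets the clock. Long gaps are also likelier in infrequent foragers, which would shorten their apparent lives and weaken the association.

A living wasp could also leave the record by shedding its tag or joining another nest. Either would have to be common and concentrated among the busiest workers. Poorly glued tags should mostly fail early, before entry into the analysis, and permanent relocation is probably small beside the ordinary mortality of foraging.

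At the modelling step, longer life could itself inflate measured effort. Here effort is fixed over three foraging days and the risk period starts afterwards, which avoids that circularity. Stratification handles baseline differences between colonies, and censoring handles wasps still active at the end.

The reasonable conclusion is that greater early foraging effort predicts shorter subsequent life in these colonies. Among workers completing three foraging days, the busiest have about a 50% higher hazard of final disappearance, plausibly 20–90% higher, and disappearance is a sound proxy for death here. This does not mean a 50% shorter lifespan, nor does it establish whether the cause is wear, exposure to outdoor dangers or an underlying difference between workers.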